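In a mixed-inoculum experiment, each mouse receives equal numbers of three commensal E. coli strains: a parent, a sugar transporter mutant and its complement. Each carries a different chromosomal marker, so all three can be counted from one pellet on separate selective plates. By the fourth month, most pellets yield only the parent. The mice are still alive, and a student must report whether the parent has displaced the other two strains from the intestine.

**1. The usual approach scores repeated negative pellets as displacement, which confuses shedding with residence. Why does that matter?**

A strain can be undetectable in feces for two to three months yet remain in gut contents, sometimes at 10 to 100 times the fecal detection limit. The student could therefore report elimination of a mutant that still occupies the lower gut, or dismiss a complement whose internal numbers resemble the parent's.

**2. What should the student do to find out?**

Above all, the student should keep every mouse to one endpoint and sample inside the intestine, whatever its pellets showed. After a final pellet is taken, contents of the proximal small intestine, ileum, cecum and colon are collected at necropsy into separate tubes without carryover. Each sample is weighed, homogenized, diluted and spread on the same three selective media.

For each strain, CFU/g = colonies × dilution factor × suspension volume ÷ (plated volume × sample mass).

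Entering one colony gives the detection limit. For example, 0.02 g in 1 mL of suspension, with 0.1 mL plated undiluted, gives 500 CFU/g. Scant contents thus make a negative less informative.

**3. How should the counts be interpreted?**

The student compares loads and fractions of positive mice within each segment. Because the strains share hosts, a matched test such as Friedman's is appropriate. Rescue is judged separately for shedding duration, internal load and regional distribution, and a nonsignificant difference does not establish equivalence.

Next, each final pellet is paired with that mouse's segments. If only the segments are positive and colony identity is confirmed, the finding is carriage without detectable shedding. If all are negative, the strain is undetected at those sites and limits. Without necropsy, displacement remains undetermined. Evidence for this discrepancy is limited and its cause is unsettled, so these pairs are how the student learns whether it occurs in mixed colonization.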